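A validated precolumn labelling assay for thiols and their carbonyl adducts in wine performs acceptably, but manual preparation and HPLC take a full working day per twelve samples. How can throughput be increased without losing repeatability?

Prepare samples in parallel and run the HPLC unattended overnight, which should allow roughly 30 to 40 daily.

1. Confirm that finished derivatives are stable for 24 hours in the autosampler. If they drift, automate labelling just before each injection or use smaller, staggered batches.
2. Use sealed deep-well plates and a multichannel pipette, keeping reaction times and temperature identical, because carbonyl adducts re-equilibrate during preparation. Open wines only when ready to label.
3. Add an internal standard first and inject a pooled QC every ten samples.
4. If chromatography then limits output, a shorter core-shell column with a scaled gradient can often halve the run.

Before switching, compare about twenty wines in duplicate by both procedures, including reds and high-sulfite whites.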